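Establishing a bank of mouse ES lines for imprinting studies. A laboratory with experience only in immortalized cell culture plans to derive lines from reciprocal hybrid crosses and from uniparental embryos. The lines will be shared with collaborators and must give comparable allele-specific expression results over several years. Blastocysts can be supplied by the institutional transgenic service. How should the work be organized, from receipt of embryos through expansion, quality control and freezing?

I'd bank early and qualify each line, because imprints drift in culture.

1. Practise on established ES cells, and batch-test serum and feeders.
2. Request about 30 E3.5 blastocysts per B6/CAST cross direction. Arrange uniparental embryos separately, since they require activation or micromanipulation.
3. Plate singly on feeders in 15% serum/LIF, dissociating after five to six days. If derivation fails, use 2i briefly, as prolonged MEK inhibition erodes imprints. For androgenetic haploids, include 1.5 µM CGP77675 and 3 µM CHIR99021 throughout, switching to serum-free N2B27/LIF after one or two passages. Their outgrowths need serum, but keeping it probably erodes H19 and IG-DMR methylation.
4. Split every two days, keeping at least three lines per type. Favour male hybrids, since XX lines lose methylation.
5. Freeze master stocks by passage 5 and working stocks by passage 8 in 10% DMSO, storing in liquid nitrogen.
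6. Test thawed vials for mycoplasma, SNP identity, karyotype, pluripotency, imprint methylation and allelic expression.
7. Give collaborators one protocol per line type, reference DNA and a ten-passage limit.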